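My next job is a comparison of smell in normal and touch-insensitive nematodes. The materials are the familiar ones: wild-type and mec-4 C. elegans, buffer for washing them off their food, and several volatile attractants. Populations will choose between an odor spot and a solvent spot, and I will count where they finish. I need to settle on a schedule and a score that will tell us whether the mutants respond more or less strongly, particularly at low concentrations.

I first need both strains to be free to move when the odor appears. After washing, mec-4 animals stay bunched for some 15 minutes. With odorant present from the beginning, they would set off into a staler gradient than wild type. Neither a longer run nor leaving out worms at the origin would equalize that exposure.

So I'll put the worms on plates with no odorant or azide, remove the liquid, and wait 15 minutes. If a pilot shows that clumps last longer, every strain waits longer. Only then will I apply 1 µL each of odorant and solvent on opposite sides. Five minutes later, each spot gets 1 µL of 1 M azide, which could have caught aimless wanderers if applied at plating.

All plates will sit at 18–22°C for the same period, over 2 hours. My score will be (odor − control) / (odor + control), counting only trapped worms, because including the rest drags slow strains toward zero. I'll log the fraction trapped too.

These timings rest on experience with one allele, and the bias is inferred, so I'll watch dispersal myself.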